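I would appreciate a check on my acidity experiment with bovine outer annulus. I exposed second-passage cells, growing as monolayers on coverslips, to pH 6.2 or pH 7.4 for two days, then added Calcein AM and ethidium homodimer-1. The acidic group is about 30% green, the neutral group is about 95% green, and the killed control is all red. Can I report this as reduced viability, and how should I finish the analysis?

Yes, you can. Calcein can miss living annulus cells when they are buried in dense tissue, but yours are monolayers directly exposed to dye, and your neutral cultures show that live cells stain well. No collagenase pretreatment is needed.

Keep imaging settings fixed using your live and killed controls. Count at least three fields per coverslip, calculate 100 × green/(green + red), and compare the groups across independent cultures. Report total cells per field too, since dead cells can detach. The drop can be read as real cell death.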